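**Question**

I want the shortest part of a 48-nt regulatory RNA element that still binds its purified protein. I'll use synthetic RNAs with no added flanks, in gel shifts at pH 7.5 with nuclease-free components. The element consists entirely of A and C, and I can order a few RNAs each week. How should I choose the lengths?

**Best answer**

Degradation is the usual concern, but your nuclease-free components address that. You will be reading lost function as evidence of a missing requirement, which can mislead when a retained segment interferes. Receptors displayed on yeast, for instance, can improve on losing a hydrophobic tail that probably makes them aggregate.

In structured RNA, a partly removed hairpin might mispair with the core, so several truncations can fail before a deeper one works. That requires complementary bases. A and C form neither Watson–Crick nor G–U pairs, and you have no flanks to supply partners. There is no stem to leave half finished.

So trim in the ordinary way. Shorten each end by about 6 nt at a time, stop when affinity clearly falls, and refine that interval in 2-nt steps. Then combine the two trims and confirm binding.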